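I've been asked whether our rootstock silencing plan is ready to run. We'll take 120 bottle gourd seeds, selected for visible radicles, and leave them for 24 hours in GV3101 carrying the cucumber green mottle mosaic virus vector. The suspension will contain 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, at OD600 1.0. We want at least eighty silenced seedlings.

Poor germination would be most people's first concern, but we're using only seeds that have already sprouted.

What bothers me is a strong setting adopted without trying anything milder. Driving an early step harder can reduce the final product. I remember that certain light-reactive peptides polymerise less well when acid forces them into a gel, probably because they pack wrongly. Stronger assembly sounds helpful there, just as more inoculum does here.

Our density comes from leaf infiltration, yet these seeds will sit in it all day. I'd be overestimating our yield, and might later blame the construct. Whether the bacteria stress seedlings or provoke defences is unsettled.

The plan needs changing, because soaked bottle gourd silences best near OD600 0.4. The evidence is thin, but I should expect only about thirty silenced plants at 1.0, against a hundred or so at 0.4. I'll mix 40 mL of the suspension with 60 mL of the same buffer and keep the one-day soak, adding no vacuum, surfactant or antioxidant. Parallel phytoene desaturase controls should show bleached true leaves at about three weeks.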